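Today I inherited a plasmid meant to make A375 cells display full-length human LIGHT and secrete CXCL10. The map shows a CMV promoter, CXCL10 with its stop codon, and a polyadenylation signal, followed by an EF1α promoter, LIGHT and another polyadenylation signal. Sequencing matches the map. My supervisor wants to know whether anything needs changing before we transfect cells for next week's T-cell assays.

Proteins joined by 2A are made in succession by the same ribosome. In that setting, a type II ligand following a secreted protein can lose nearly all surface display despite normal secretion, so I would put the ligand first.

Here, each gene has its own promoter and polyadenylation signal. LIGHT is translated from its own message, so its position gives me no such reason to reclone. I will use the plasmid unchanged and do the routine checks at 48 hours, staining intact cells for LIGHT and measuring CXCL10 by ELISA.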